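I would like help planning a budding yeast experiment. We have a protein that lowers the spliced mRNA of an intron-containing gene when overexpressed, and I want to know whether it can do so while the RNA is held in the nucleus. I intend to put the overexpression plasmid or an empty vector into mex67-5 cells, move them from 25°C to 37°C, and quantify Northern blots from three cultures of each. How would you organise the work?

Begin with the empty vector alone, because the shift may remove the RNA you hope to see repressed. For RPL22B, the mex67-5 block depletes spliced mRNA with no repressor added, so a working regulator looks inactive. The nuclear nuclease Rrp6 contributes, and deleting it makes repression visible again. Findings vary between labs, so your own target must settle which strain you use.

1. Grow empty-vector mex67-5 cells at 25°C. Blot RNA taken before and after your intended shift, using SCR1 for loading.

2. If you could still measure a severalfold drop in the spliced band, keep RRP6. If the band is near the detection limit, an absence of repression would tell you nothing, so build mex67-5 rrp6Δ.

3. Run that strain beside both single mutants. Require that the deletion raises the signal and that a known repressor lowers it again. If either requirement fails, try a shorter shift or another assay.

4. Sample empty-vector cultures at 15, 30, 60 and 120 minutes, since there is no established best time. Avoid simply waiting longer, as three hours at 37°C sharply lowers spliced RPL22B even in rrp6Δ alone.

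5. Allow for cytoplasmic mRNA made before the shift. Roughly 2^(−t/h) remains at time t, where h is its half-life. Choose a time when little of it is left but the control band is still strong.

6. Quantify spliced and unspliced RNA separately. Heat changes their ratio by itself, and losing Rrp6 changes it further at 37°C.

7. Calculate repression as 1 − S(construct)/S(empty vector), with S being normalised spliced RNA from the same strain, temperature and time. Compare it with the value before the shift.

Finally, use in situ hybridisation to confirm nuclear retention in the strain you chose, including the double mutant. If the RNA is retained and repression persists, conclude that your protein can act in the nucleus.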